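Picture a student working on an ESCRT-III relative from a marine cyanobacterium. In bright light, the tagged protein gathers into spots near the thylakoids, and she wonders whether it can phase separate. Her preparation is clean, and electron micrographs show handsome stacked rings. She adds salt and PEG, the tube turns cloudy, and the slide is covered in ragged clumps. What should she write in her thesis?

She should withhold her verdict, because she has only tested rings. Assembly can lock away the flexible segments that free subunits use to condense. She must separate those subunits before they meet PEG and salt. Have her titrate urea and pick the lowest concentration at which light scattering shows the rings gone while circular dichroism shows the core folded, perhaps 3 M. She premixes with urea, maintains that concentration in the final mixture, and looks again. Then she tries a ring-defective mutant without urea. Droplets there point to disassembly, rather than denaturation, as the explanation.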